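The mouse line Ucp1-CreERT2 is meant to delete genes in brown fat alone. RNA tests on the obvious organs support that reputation, but a broad survey with a fluorescent reporter also reveals activity in a few cells of the choroid plexus, a small brain structure that is easily overlooked.

A routine PCR is meant to sort Listeria isolates by serotype. Some strains have gained or lost marker genes and give another type's bands, inflating its count however often the test is repeated. Each tool picks out more than its original checks revealed.

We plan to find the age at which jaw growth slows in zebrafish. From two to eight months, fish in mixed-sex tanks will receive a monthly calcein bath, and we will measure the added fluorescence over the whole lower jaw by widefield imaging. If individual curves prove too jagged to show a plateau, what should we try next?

Before adding replicates, ask whether the signal has only one source. As with the PCR, repetition faithfully reproduces a mistaken identity. Our overlooked structure, like the choroid plexus, is small and needs looking for: the breeding tubercles in the jaw's skin. They inflate apparent uptake, and could create or conceal a plateau.

Unlike a strain's bands, this error changes from visit to visit, so one correction won't serve. Calcein stains the dead keratinized caps of the tubercles, which can be shed within a day and take 7–14 days to stain again. Their share of the signal is unknown.

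1. Map the tubercles in both sexes at every session, using reflected light and fluorescence.
2. Exclude from all images of a fish every area they ever occupy, stained or not, plus a margin for their glow.
3. Keep background regions outside that margin.
4. Redraw the curves, which should be smoother if caps were responsible, and validate against micro-CT or histology.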